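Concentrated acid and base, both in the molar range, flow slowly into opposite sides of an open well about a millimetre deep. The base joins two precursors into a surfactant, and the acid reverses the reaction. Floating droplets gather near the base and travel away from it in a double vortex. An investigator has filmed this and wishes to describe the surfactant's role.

Question 1. Does the direction of travel show that the surfactant drives the flow?

No. Such feeds can generate paired vortices on their own. Their density contrast gives a speed of roughly Δρgh³/(48μL), where h is depth, L is width and μ is viscosity. In a centimetre-wide well, this can approach 1 mm/s before dilution.

Question 2. Which experiment best isolates what the surfactant does?

Withhold one precursor, then the other, while maintaining both feeds, the feed rate and the depth. Assess circulation by particle image velocimetry averaged over about two minutes, and assess gathering separately. Vortices that remain in both cases do not need the product. Gathering that disappears in both points to the surfactant. Compare speeds as well, since a surviving vortex could still have been assisted by it.

Question 3. Would surviving vortices prove buoyancy?

They would not, because reaction heat, salt gradients and any emulsifier remain. Use an additive with little surface activity to equalise the densities of the feeds and bath, or to invert the contrast. Flow caused by buoyancy should then weaken or reverse.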